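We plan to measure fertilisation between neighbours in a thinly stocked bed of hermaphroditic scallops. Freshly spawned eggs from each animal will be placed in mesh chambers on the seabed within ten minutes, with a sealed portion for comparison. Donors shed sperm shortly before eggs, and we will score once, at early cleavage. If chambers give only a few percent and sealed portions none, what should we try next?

Stale eggs would be most people's first guess, but yours go out within ten minutes.

Before trying to raise the figure, consider that it records an outcome regardless of origin. Such measurements overstate the source you have in mind, particularly when it is weak. DNase I staining for unpolymerised actin, for example, also picks up filament ends and mitochondria, so some of the glow isn't free actin at all.

Your eggs may carry their donor's sperm into the chamber, so even this poor result could overstate mating between neighbours.

In self-fertile corals, a few percent can be entirely selfing despite clean sealed controls, and selfing can appear hours after routine scoring. Whether your scallops behave likewise needs testing, and only offspring genotypes will establish the sperm source. Next time, keep tissue from every donor and rescore both treatments several hours later. Rear each family separately and genotype larvae and donors at several hundred SNPs. Allowing for typing errors, find the fraction of larvae with non-maternal alleles, and multiply total fertilisation by it.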